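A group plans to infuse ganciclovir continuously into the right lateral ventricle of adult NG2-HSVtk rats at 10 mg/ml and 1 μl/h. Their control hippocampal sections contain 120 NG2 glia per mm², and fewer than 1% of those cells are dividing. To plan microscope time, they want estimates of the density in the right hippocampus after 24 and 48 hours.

**1. What densities should they expect?**
Multiply baseline by roughly 0.15 at 24 hours and under 0.01 at 48. That gives about 18 cells per mm², with wide variation, then about one or fewer.

**2. Shouldn't rare division soften that forecast?**
No. Ganciclovir kills dividing cells, but each death prompts neighbors to divide, apparently exposing nearly everyone within two days. Even a compromise of 70% loss leaves far too many survivors.

**3. How can they check?**
Findings differ among laboratories, so they should count NG2/Olig2 double-positive cells in pilot animals at both times.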